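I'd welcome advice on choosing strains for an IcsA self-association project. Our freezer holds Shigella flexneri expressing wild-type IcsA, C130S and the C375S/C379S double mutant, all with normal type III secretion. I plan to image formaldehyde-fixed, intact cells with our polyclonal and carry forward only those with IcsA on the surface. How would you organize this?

Don't let that image eliminate the double mutant. Serine at either or both of those positions leaves IcsA exported and normal on Westerns, yet unstainable on fixed cells with one polyclonal, and possibly yours. C130S keeps its staining.

Run a digestion alongside the imaging. Hold each strain, intact, at 10^9 cells/mL in PBS at 37°C, with or without proteinase K at 20 µg/mL. Stop with an equal volume of SDS sample buffer and an immediate 15 minutes at 100°C. Blot for IcsA and a protease-sensitive periplasmic protein. You want conditions that destroy the wild-type passenger domain while preserving the periplasmic band in every strain.

Next, filter and precipitate spent medium and look for cleaved passenger beside wild type. If you also need pictures, insert triple FLAG after residue 737 and co-stain fixed, unpermeabilized cells with anti-FLAG and serum, both diluted 1:100.

These tests won't explain the lost staining, so don't count it as evidence of dimerization. Carry forward every mutant that is digested like wild type and is either shed or FLAG-positive.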